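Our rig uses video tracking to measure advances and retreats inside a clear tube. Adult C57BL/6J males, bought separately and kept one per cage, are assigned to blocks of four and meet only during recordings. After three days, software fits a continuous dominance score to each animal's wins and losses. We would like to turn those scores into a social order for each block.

Sorting these scores would present a possibly temporary run of wins as a lasting hierarchy. The software assumes that each male has an underlying standing, and it returns numbers even when wins are random.

A contest can reflect an existing relationship as well as momentary variation. Cagemates bring such relationships with them. Strangers do not, and brief tube meetings probably provide too little territorial interaction to build them. Expect frequent reversals for about a week, however good the tracking. The procedure follows from that gap.

1. Limit physical differences by matching males from different litters within two weeks of age and about two grams. Keep them alone for five to seven days beforehand and throughout.
2. Supply the missing experience. Each male hosts every other in his home cage for 30 to 60 minutes under dim red light. With n hosts and n−1 visitors apiece, this takes n(n−1) encounters, or twelve over about six days.
3. Measure who yields to whom. If A and B are the opponents' durations of fleeing, avoidance, curling up and upright fending, A/(A+B) removes the encounter's overall intensity. Higher values predict lower rank better than raw durations do. Attacks and weight within matched blocks are not useful predictors.
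4. Record two tube round robins daily for at least seven days, reversing the order in the second.
5. Measure persistence. Follow Elo ratings, which move most after upsets. Score successive rankings from zero, when all positions change, to one, when none do. Count each pair's consecutive repeated outcomes, capping at four and resetting to zero after reversals.
6. Compare stability and repeat counts with simulated coin-flip tournaments, and require an unchanged order for four round robins.

Support comes from one laboratory, with mixed findings elsewhere, and longer tube testing alone might eventually suffice. Check by running time-matched blocks without home-cage visits.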